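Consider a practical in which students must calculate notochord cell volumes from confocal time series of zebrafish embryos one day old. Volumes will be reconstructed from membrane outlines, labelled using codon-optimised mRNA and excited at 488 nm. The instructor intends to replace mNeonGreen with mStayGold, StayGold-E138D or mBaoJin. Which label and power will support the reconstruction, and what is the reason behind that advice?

Use mStayGold at the mNeonGreen power. Volume reconstruction needs clear outlines throughout, and mStayGold gives similar signal with markedly less bleaching, so lowering the laser only weakens them. The alternatives also fade slowly, but mBaoJin is dimmer and E138D, at about half the brightness, needs doubled power. Why the variants differ is unknown: the molecules may perform differently in tissue, or the dimmer constructs may yield less protein. The advice rests on observed brightness and holds either way. Compare background-subtracted green signal, divided by that of a co-injected red membrane marker, at identical settings, and keep the power when the ratio matches mNeonGreen's.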